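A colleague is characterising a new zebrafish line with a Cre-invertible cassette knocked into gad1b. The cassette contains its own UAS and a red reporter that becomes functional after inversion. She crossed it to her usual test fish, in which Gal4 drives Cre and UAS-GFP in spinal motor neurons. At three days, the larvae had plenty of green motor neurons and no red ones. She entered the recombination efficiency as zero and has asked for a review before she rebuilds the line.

The line should be kept for now, because this cross could be dark with a perfectly good cassette. Spinal motor neurons are cholinergic, whereas gad1b serves GABA synthesis. In flies, a UAS reporter inside a transmitter gene can fail completely in neurons that use another transmitter, apparently because it is silenced with its host. That evidence is narrow and may not extend to fish, so she should test it directly.

1. Check gad1b expression in these motor neurons by staining or transcript data, and predict the outcome for each cell type she plans to use.
2. Most importantly, cross the line to a pan-neuronal Gal4 with UAS-Cre. A working allele may label only a reproducible subset of neurons. Continued darkness points to the line or cross.
3. In parallel, test her motor neuron fish with a Cre reporter known to label those cells. Failure there implicates the driver, Cre or detection.

If both controls label, her zero is valid for that locus in that cell type. She should enter it as the labelled fraction, meaning double-positive cells over green cells per larva, which is only a lower bound on recombination. Orientation-specific PCR on sorted green cells will show whether they inverted.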